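A well with no clear patches after a week can still hold live Toxoplasma. I've been reading that certain DNA repair mutants survive atovaquone but need about twelve days to make visible holes in the host cell layer, so the usual count calls them dead.

Likewise, weakened versions of enzymes that burst bacteria can do little for an hour and then clear a suspension rapidly. In both assays, a cutoff chosen for vigorous performers turns delay into apparent failure.

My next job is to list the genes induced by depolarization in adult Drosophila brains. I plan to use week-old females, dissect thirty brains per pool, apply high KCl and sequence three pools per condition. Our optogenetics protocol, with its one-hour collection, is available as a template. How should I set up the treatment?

That hour belongs to a fast responder, like the untreated parasite or normal enzyme. KCl is my slow case, though I couldn't have deduced that, since it depolarizes promptly and the lag is unexplained. At an hour I'd see hr38 up only about 2.5-fold in a list mostly of stress genes, and I'd miss many real targets.

I'll therefore give the brains 90 uninterrupted minutes in 85–90 mM KCl, taking out equivalent NaCl, and lyse straight away. I'll collect both fresh brains and 90-minute saline controls to separate KCl's effect from incubation stress. Before making libraries, I'll confirm by qPCR that hr38 clearly exceeds both.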